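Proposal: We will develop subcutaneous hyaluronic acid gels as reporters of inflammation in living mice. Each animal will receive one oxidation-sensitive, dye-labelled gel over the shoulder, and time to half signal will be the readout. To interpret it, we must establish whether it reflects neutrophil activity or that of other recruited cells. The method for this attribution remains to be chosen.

Review: The attribution will presumably involve taking a population away, so it depends on how thoroughly that can be done. Where some members stay functional, their activity survives into the treated group and the contrast shrinks. One genetic tool for deleting a receptor from mouse interneurons, for example, leaves many labelled cells with working receptors, for unknown reasons. Pooling them makes the receptor seem less important.

If you choose a depleting antibody, the stragglers will be in the gel. Blood can look almost empty while implant neutrophils recover to around 15% of normal within ten days. The half-life hardly shifts, probably because those cells provide ample oxidant. You might then advertise a reporter as independent of cells on which it relies.

Please state that unchanged breakdown after depletion would not identify other cells as the source, and budget for two stronger tests. Measure half-life in gp91phox-deficient mice, which have no phagocyte oxidative burst, beside controls of the same sex and background. Then use irradiation and stem cell transplantation, counting implant cells during the plateau and at the onset of signal loss. Add oxidized alginate, which should hydrolyse regardless. If the mutation blocks breakdown and returning neutrophils coincide with its onset, claim support for a key neutrophil role, with macrophages not excluded.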